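Dear colleague,

Someone simulating a membrane would naturally suppose that calcium ions at the depth of the lipid headgroups are bound to them. But water reaches that depth too, carrying ions that touch no lipid. Models with very different binding can look alike until one counts actual contacts.

A biochemist may equally trust that all the pigment in a purified photosynthetic complex is built into it. Some merely rides along, and comes off in a further gentle separation. The physics differs, but in each case being in the right place is accepted as evidence of belonging.

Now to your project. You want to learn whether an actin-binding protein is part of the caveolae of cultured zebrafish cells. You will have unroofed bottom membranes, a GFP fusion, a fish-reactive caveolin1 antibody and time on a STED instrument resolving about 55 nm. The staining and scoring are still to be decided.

Your spot of overlap is the modeller's depth, and protein on an adjacent structure is the unbound ion or the loose pigment. In mammalian fibroblasts, that structure is often a clathrin coat. I can only suspect the same arrangement in fish, but it could lead you to put a clathrin protein in caveolae. You can neither count atomic contacts nor repurify an image, so you must see the neighbour.

Please find a clathrin antibody that works in your cells and use it as a third colour in the same sample. Scrambled coordinates and a uniform membrane marker both miss this adjacency, and in fibroblasts 20% overlap can mean either a subset partner or a clathrin protein. Score every caveola for signal within about 75 nm of its centre. Then see whether occupancy survives beyond 100–150 nm from clathrin edges. That boundary is reasoned but untested, so try several values before calling your protein caveolar.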